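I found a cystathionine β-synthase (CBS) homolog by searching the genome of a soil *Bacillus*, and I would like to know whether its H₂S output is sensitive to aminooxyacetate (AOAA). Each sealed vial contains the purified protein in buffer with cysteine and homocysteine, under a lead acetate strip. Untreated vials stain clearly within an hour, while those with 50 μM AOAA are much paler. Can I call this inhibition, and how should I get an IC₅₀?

Yes, the ordinary reading applies. AOAA results need more care in bacterial cultures, where an apparent CBS may be a cysteine synthase that consumes sulfide made by another enzyme. Blocking that consumption can raise H₂S. Your vials hold one purified protein and no O-acetylserine, so there is no second producer and no cysteine synthase reaction removing sulfide. Paler strips indicate less production, and you can proceed with a standard dose response.

1. Find an enzyme concentration and reaction time over which sulfide accumulates linearly. Keep pH, temperature, substrates and headspace constant.
2. Prepare about eight to ten AOAA concentrations in threefold steps, extending above and well below 50 μM. Neutralize the stock, and include vehicle and no-enzyme controls.
3. Preincubate the protein with AOAA for a fixed time, then add substrates and seal immediately. Keep any added pyridoxal phosphate constant, because it reacts with AOAA.
4. Trap the sulfide with zinc acetate and quantify it with methylene blue against fresh standards. Run standards in your substrate mixture, with and without the highest AOAA dose, to check for interference with detection.
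5. Subtract the no-enzyme rate, then calculate percent activity as 100 × treated rate ÷ vehicle rate.
6. Fit a four-parameter logistic curve to activity against log concentration. Extend the range if either plateau is missing.
7. Repeat on three separate days, and report the IC₅₀ with its uncertainty, the substrate concentrations and the preincubation time.

A dose-dependent fall with unaffected standards shows that AOAA inhibits H₂S production by this protein under your conditions. Its contribution in living cells would be a separate experiment.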